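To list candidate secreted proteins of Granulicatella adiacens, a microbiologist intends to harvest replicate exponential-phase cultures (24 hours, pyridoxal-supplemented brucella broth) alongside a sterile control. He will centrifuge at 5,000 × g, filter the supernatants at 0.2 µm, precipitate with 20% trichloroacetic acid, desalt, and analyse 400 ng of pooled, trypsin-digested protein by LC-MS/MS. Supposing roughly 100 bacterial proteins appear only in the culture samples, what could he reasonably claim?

He could claim to have identified roughly 100 G. adiacens proteins in cell-free culture supernatant, forming a list of candidate secreted proteins under these growth conditions.

Their absence from the sterile control indicates that they came from the bacteria, and filtration removes intact cells. Could burst cells have contributed? Harvesting in exponential phase with pyridoxal supplied limits autolysis, a 5,000 × g spin will not break appreciable numbers of Gram-positive cells, and the acid is added only after the cells are gone. Wholesale lysis is therefore unlikely. Even slight leakage can put abundant cytoplasmic proteins within reach of LC-MS/MS, so some entries will probably have arrived that way. That would prevent him from calling every protein actively secreted, but a candidate list is meant to be sorted and tested further.

He should report the list with predicted signal peptides and locations, giving priority to proteins with export signals and marking ribosomal proteins and glycolytic enzymes as weaker candidates. Because the samples were pooled, the list describes the cultures collectively.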